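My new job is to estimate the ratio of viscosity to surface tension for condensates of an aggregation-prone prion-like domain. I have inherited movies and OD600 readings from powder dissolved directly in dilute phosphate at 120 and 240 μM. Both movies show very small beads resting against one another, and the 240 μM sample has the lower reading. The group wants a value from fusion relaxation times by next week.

The slope of relaxation time against droplet radius gives me roughly that ratio, but only if droplets fuse. Treating these stuck pairs as slow events would produce an enormous, meaningless value.

Both samples may be too concentrated. A sticky domain dissolved this way can stop growing at tiny sizes, and because scattering depends on size as well as number, the lower OD600 need not mean that sample is nearer saturation. More powder could make matters worse.

First I will dilute a fresh 240 μM sample twofold in identical buffer and watch for several minutes. Larger droplets and increased cloudiness would support my suspicion, which needs testing because the evidence for this behavior is slim. Next I will find the lowest concentration that gives droplets and double upward from there, imaging at equal ages. I must match final pH, since more powder brings more residual acid.

I will fit relaxation times where droplets are large and most contacts merge, recording before thioflavin T fluorescence rises. My reported ratio will specify that concentration and age.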